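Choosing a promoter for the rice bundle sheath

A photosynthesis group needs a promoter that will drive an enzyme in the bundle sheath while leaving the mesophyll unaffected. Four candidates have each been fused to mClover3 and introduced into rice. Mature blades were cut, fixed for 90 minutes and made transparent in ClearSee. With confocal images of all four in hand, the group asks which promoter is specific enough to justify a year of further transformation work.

A ranking drawn from these images could select a leaky promoter as the most specific. With so little fixation, mClover3 can lose fluorescence during clearing, and faint mesophyll expression would probably disappear first. Ninety minutes serves for tdTomato, mKOκ and mTurquoise2, but each protein has its own requirements. Even the similarly green mNeonGreen behaves differently, remaining poorly preserved after scraping or overnight fixation.

Prepare new leaves with two changes, both necessary. First, pass a sharp razor over the wet adaxial surface two or three times. Second, extend fixation to three hours. Use 5 mm segments in fresh 4% formaldehyde containing 0.1% Silwet L-77, under vacuum at room temperature. Break and restore the vacuum five times at the outset and every 15 minutes thereafter, even if the pieces have sunk. Give two one-minute PBS washes and clear.

The extent of signal loss is not well established, so verify retention in a known positive leaf by comparing live scraped, newly fixed and cleared portions at matching settings and depth. Include wild type for background, and confirm that scraping spared the mesophyll. Only then rank the promoters.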